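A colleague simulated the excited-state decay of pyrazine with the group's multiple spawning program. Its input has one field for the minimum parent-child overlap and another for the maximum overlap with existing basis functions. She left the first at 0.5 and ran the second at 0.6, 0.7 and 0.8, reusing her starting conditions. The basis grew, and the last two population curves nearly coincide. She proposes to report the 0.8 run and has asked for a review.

Her reading of the scan is sound. Such a scan misleads when a single number governs both overlap tests, as omax does in standard FMS90. There, a child needs an absolute overlap above omax with its parent at the spawning point, and below omax with existing functions after back-propagation. Raising the number loosens one test while tightening the other, so useful spawns can be lost and decay can slow artificially. That is why FMS90 users stay near 0.4 to 0.6.

Her program has two fields, and the parent requirement never moved. She relaxed only the redundancy limit, which is an ordinary way to enlarge a basis. She has no reason to retreat to the FMS90 range and can finish with the usual checks.

1. Confirm that norm and energy are well behaved at 0.8, since strongly overlapping functions can make the overlap matrix nearly singular.
2. Plot the nonadiabatic coupling magnitude along a few pilots with a low spawning threshold. Place the production threshold at the onset of the peaks, then lower it to see whether the populations hold. This deserves the most effort, because skipping coupling regions can change the decay substantially.
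3. Verify that the minimum population for spawning is no greater than 0.01. A setting above roughly 0.1 can strand population in the excited state.
4. Retain the standard optimized Gaussian widths, and leave the time step, regularization and overlap screening near their defaults.
5. Report the 0.8 curve with both overlap settings, and show the other curves and their spawn counts as support.

Provided those checks pass, I recommend accepting the result. She should describe it as stable with respect to the redundancy limit. A claim of accuracy would need an independent reference, such as exact quantum dynamics on an affordable model of the molecule.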